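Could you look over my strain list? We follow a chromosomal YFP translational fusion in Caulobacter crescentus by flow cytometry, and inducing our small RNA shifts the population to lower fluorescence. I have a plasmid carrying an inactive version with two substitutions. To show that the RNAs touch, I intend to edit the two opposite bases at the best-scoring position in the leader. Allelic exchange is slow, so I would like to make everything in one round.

Search for every site that the altered segment could pair with, and edit those sites both separately and together in this round. Your substitutions weaken every duplex that uses those bases. If repression depends on two such duplexes, your proposed strain will leave one broken, and a real interaction will look false.

1. Take the 10–15 small RNA nucleotides around the substitutions and compare them with the entire leader and first codons, accepting wobble pairs. Hide the best hit, rerun the prediction and read the sequence yourself. Retain short, weak candidates, even away from the ribosome-binding site.

2. Sketch each duplex and mark the bases facing your substitutions. Pick replacements that restore pairing without disturbing the Shine-Dalgarno core, start codon or local structure.

3. For two candidates, make three strains: one edited at each site, and one carrying all four changes.

4. Give these strains and their parent the empty vector, the original small RNA or the mutant. That makes twelve combinations to run in replicate cultures.

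5. Subtract autofluorescence, then divide each strain's median signal with empty vector by its median with small RNA. Each strain needs its own baseline because edits can change brightness by themselves.

6. Read the ratios together. If only the four-change strain responds well to the mutant and escapes the original, both sites contribute. If each singly edited strain responds to both RNAs, the sites are probably redundant. Lingering repression by the original RNA does not rule out the edited site.

7. Confirm any switch by gel shifts of the four-change leader with each small RNA.

A clean switch at one site is enough to establish pairing. The need for joint repair is known from a single RNA pair, so only your panel can say whether it applies here. If every repair fails, consider misfolding, a mistaken prediction or indirect control.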